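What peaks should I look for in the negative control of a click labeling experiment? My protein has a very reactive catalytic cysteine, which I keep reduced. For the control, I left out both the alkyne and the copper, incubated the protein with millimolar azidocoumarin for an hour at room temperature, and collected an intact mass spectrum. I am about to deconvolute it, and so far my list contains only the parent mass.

Best answer: Such spectra arise from a mixture that can react, because a reactive thiol can attack an aryl azide within an hour without copper or alkyne. Nitrogen leaves, and a sulfenamide remains. Besides the reduced parent, list that adduct at a shift equal to the average azide mass minus 28.01 Da. Also list sulfur loss at −32.06 Da, and extend your deconvolution below the parent to catch it. Evidence is limited to one unusually reactive cysteine and one azide, so check that both peaks are absent from vehicle-only and thiol-blocked samples.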